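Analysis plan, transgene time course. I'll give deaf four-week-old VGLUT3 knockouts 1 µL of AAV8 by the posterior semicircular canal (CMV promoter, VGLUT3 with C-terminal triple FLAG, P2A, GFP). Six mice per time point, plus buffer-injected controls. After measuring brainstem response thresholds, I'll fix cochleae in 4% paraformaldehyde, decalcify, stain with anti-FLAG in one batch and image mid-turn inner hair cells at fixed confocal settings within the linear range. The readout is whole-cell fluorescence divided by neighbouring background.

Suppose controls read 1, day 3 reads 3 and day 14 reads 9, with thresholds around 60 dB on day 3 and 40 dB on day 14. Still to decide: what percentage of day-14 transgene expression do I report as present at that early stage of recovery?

I first need the scale's zero. Controls without transgene read 1, so dividing 3 by 9 would count background as expression. The specific signals are 2 and 8, giving 25%.

Could the denominator drift? CMV can drive expression in neighbouring cells, and a background that rose by half at day 14 would make the true figure about 16%. But shared staining and fixed settings should keep FLAG-negative regions similar, and I can confirm that from the raw values.

Could the top of the scale be compressed? Imaging is linear, and antibody is normally in excess, so I see little reason to expect that. FLAG also stays on VGLUT3 after P2A separation, so GFP maturation and turnover don't enter the measurement. Substantial hearing with a quarter of the protein is reasonable, because a few transporters can load a vesicle and thresholds needn't track abundance proportionally.

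I'd report that day-3 VGLUT3-FLAG signal in mid-turn inner hair cells was about 25% of its day-14 level, calculated as (3 − 1)/(9 − 1), when thresholds were around 60 dB compared with 40 dB later.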